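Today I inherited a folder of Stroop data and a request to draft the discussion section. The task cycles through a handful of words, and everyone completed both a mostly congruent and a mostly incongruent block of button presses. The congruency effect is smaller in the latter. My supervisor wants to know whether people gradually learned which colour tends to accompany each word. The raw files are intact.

A recurring word tends to retrieve whichever response it last received, even with other trials in between. With k colours and congruent proportion p, that response is right again with probability p on congruent trials and (1 − p)/(k − 1) on incongruent ones. Changing p therefore changes which trials get help. One remembered episode could look like gradual learning, and previous-trial covariates would miss most of those episodes.

I need a new column, built before exclusions. Within each participant's block, does the response at this word's latest occurrence equal the correct response now? Yes gets +0.5 and no gets −0.5. I will remove rows with no earlier occurrence, or an error then, now or one trial back. Holding those rows fixed, I will see what adding the column does to the congruency-by-block estimate and interval in a multilevel latency model.

Published findings are mixed, so my wording must wait for that check. If the interaction goes, I need no cumulative learning to explain it. If it stays, this design cannot separate learning from control.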